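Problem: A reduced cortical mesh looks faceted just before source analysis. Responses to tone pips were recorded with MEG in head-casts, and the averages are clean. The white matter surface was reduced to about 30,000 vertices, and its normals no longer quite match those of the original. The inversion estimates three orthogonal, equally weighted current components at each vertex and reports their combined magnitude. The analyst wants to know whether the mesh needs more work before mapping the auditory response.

Run the inversion as planned. Orientation needs attention when clean evoked data are fitted with one fixed dipole direction per vertex. In that case, restoring or averaging white-surface normals turns them by only about 10°, below the roughly 15° MEG can resolve, and the useful change is to white-to-pial link vectors, about 25° away.

Here, each vertex has three equally weighted components, which already span every direction. Rotating those axes leaves the combined magnitude unchanged. Keep the mesh, check co-registration as usual, compute the lead fields and map the response.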